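Does a shrinking signal mean that the process behind it has shrunk? Importazole, which inhibits transport into the nucleus, can also deplete a transiently expressed protein throughout the cell, possibly because plasmid expression needs that transport. Nuclear loss then overstates the defect unless compared with the general decline.

In fly feeding tests, papaverine gradually makes a blue food dye harder to see, by an unknown mechanism. Flies that swallowed it may be counted as unfed, inflating apparent avoidance. Each compound diminishes the very marker used to judge it.

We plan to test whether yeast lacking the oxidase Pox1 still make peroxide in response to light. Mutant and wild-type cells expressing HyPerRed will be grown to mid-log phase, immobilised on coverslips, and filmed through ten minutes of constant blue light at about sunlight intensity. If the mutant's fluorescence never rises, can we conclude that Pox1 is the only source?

This design also exposes its marker to the treatment, and marker loss can conceal a real response. Blue light bleaches HyPerRed, leaving less to see, as with the depleted protein or the vanishing dye. Remaining peroxide production could be missed and Pox1 given all the credit. Fly workers can change dyes, but with this sensor we must follow the import assay and measure the background decline.

A trace that never rises cannot establish absence. Even in wild type, bleaching outweighs brightening: fluorescence is level for about two minutes, then falls at a rate that increases with intensity, while peroxide rises. Look for slower fading than in a peroxide-insensitive probe.

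1. Express the insensitive C199S variant in both backgrounds, and image it with identical settings.
2. Divide each cell's median fluorescence by its pre-illumination value.
3. Divide sensor values by the C199S mean for the same background, intensity and time.
4. Confirm that the mutant's sensor responds to 0.4 mM peroxide under minimal light.
5. Read a mutant ratio reproducibly above 1 in blue light as peroxide arising without Pox1.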